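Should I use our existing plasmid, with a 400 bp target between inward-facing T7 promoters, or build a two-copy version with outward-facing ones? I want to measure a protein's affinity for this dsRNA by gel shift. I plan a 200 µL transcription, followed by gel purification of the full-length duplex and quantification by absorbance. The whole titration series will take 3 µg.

Your plasmid does drive enzymes toward each other on one stretch of DNA, and opposing traffic can reduce output. That is probably why this layout gives three- to sevenfold less dsRNA in vitro than outward-facing promoters with separate target copies. Its run-off products also contain more apparent multimers than terminated, RNase T1-trimmed ones.

Those drawbacks matter when quantity or bulk purity limits the experiment. You should make roughly 140 µg and need only three, and you will isolate and quantify the correct band anyway. The measured affinity cannot depend on how much was left over. Use the existing plasmid, and run the titration as planned.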